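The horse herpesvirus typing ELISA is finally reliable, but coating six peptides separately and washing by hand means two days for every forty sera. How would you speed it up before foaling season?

I'd batch-coat and store the plates, then get an automatic strip washer. Together these should bring a run down to about half a day while changing very little in an assay you now trust.

1. Coat a large batch under your current conditions. Block, treat with 2 to 5% sucrose or trehalose, drain and dry thoroughly. Seal in foil with desiccant at 4 °C. Dried plates often last months, but compare each peptide with a fresh coat at one week and then monthly.
2. Use removable strips, coating whole plates with one peptide and colour-marking them. You can then assemble exactly what each run needs.
3. Start the washer at four cycles of 300 µL and check your backgrounds. If money is tight, an eight-channel wash manifold gives much of the benefit.
4. Dilute each serum once in a deep-well block and transfer with a multichannel pipette. Forty sera in duplicate fill one plate per peptide, leaving 16 wells for controls. Stagger plates by about five minutes to keep development times equal.
5. Reanalyse your existing results to see whether the best one or two peptides per virus give the same calls. If so, run those routinely and keep the full panel for ambiguous sera.

Pooling strongly reactive peptides within a virus type is worth trying if you need their combined coverage. However, a pool often reads below a serum's best single peptide, possibly because fewer antibodies can bind with both arms, so weak positives can disappear. Results vary between labs and some small pools lose nothing, so give each pool its own cutoff from negative sera and compare it with separate wells, including sera that recognise only one peptide. Keep separate wells if it misses positives.

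A single screen pooling all types is unlikely to save much if it includes EHV-4, since most adult horses are seropositive. For many hundreds of sera each season, a multiplex bead assay would put all six peptides in one well, each on its own bead, but I'd leave that redevelopment until after foaling.

Before switching, run 30 to 40 known sera both ways, including weak positives and dual reactors. Freeze single-use control aliquots for the whole season, and keep paired acute and convalescent sera on the same plate. Make the trial batch this week, because establishing shelf life takes longest.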